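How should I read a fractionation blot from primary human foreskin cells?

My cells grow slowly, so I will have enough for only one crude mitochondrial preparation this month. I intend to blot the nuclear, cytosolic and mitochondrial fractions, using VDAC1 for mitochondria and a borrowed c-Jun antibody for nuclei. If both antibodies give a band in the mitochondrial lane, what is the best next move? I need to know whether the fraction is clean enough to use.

Most people would wash and spin the pellet again, hoping to lose the c-Jun band. That costs scarce material, and the band does not establish contamination in the first place. Both c-Jun and Jun-D reside in mitochondria in HepG2 cells. Primary foreskin cells give a similar fractionation pattern, although that observation comes without published blots. In both cell types, the two factors bind mitochondrial DNA.

Take Jun out of your purity panel and borrow an antibody to histone H3. It is abundant in chromatin and plays no part in packaging mitochondrial DNA, so it tracks the chromatin you might have carried over.

Load the same amount of each fraction, say 15 µg, on a 10% SDS gel and transfer to PVDF. Start at 1:5,000 for anti-H3 and 1:1,000 for anti-VDAC1. An extra spin and a retest are worth trying only for a clear H3 band in the mitochondrial lane.

Expect a strong H3 band in the nuclear lane alone and VDAC1 in the mitochondrial lane alone. With that pattern, use your preparation as it is.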